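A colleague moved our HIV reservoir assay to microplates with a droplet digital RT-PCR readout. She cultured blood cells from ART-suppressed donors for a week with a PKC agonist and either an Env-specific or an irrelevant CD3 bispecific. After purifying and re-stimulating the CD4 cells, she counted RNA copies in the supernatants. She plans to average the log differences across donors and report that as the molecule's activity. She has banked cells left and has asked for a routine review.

The matched control rightly avoids crediting the bispecific with the agonist's effect, but it leaves any null result ambiguous. In some donors, PKC agonist exposure alone lowers the second response, possibly by depleting or desensitizing responsive cells. A working bispecific may then have little left to remove. Digital counting cannot fix this, because it happens in the culture. If half the donors cannot show an effect, her average log reduction will be roughly halved.

She should repeat the experiment from each donor's banked cells, since checking other donors would not identify which of hers are affected.

1. Set up replicate wells with vehicle (V), agonist alone (A), agonist plus irrelevant bispecific (C), and agonist plus Env bispecific (T). Keep total bispecific concentrations matched and antiretrovirals present throughout.
2. Purify CD4 cells after seven days. Re-stimulate equal viable numbers from all arms, vehicle included, for three days, and measure RNA.
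3. Calculate A/V per donor. Flag decreases larger than replicate variation under a rule written before anyone inspects T.
4. Verify that C/A is about one. A departure suggests that CD3 engagement has effects unrelated to the target.
5. Make sure C is high enough above the droplet assay's quantification limit to reveal a further fall. Calculate 100 × (1 − T/C) from replicate medians, and compare T with C by rank test.
6. Report every donor, both combined and separated by flag. Describe flagged donors' null results as inconclusive about killing, and enroll additional donors to compensate.

If vials run short, she should give up A before V and substitute C/V, remembering that a shared C lets noise inflate group differences.

The evidence for this masking is narrow and its mechanism is unsettled, so flags should guide interpretation and never justify exclusion. Lower RNA also does not prove cell death, while proviruses that first activate at re-stimulation can conceal real killing.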